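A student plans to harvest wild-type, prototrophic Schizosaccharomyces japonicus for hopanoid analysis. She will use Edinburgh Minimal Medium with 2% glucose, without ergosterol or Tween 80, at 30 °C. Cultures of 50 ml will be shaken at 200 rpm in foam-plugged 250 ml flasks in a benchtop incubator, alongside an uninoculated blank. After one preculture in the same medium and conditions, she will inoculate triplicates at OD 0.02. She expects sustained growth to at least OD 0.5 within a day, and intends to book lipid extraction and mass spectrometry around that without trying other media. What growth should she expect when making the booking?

Going from OD 0.02 to 0.5 takes about 4.6 doublings, so she needs a doubling time of roughly five hours or less. That is a modest demand for a prototrophic fission yeast at 30 °C, and preculture in the same medium should keep the lag short.

What is unusual about S. japonicus is that it barely respires and lives by fermentation even in air. It will consume glucose quickly for the biomass it makes, releasing ethanol and acidifying the medium. Could it stall itself early? With 2% glucose and a target of only OD 0.5, sugar should remain plentiful, ethanol should stay far below inhibitory levels, and the phthalate and phosphate in EMM should moderate the pH fall. Those limits belong to denser cultures.

At the dilute end, shaking could strip carbon dioxide needed for biosynthesis before the cells have built up their own supply. But OD 0.02 is an ordinary inoculum of actively fermenting cells, and I have no firm reason to expect more than a brief lag.

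Omitting ergosterol and Tween 80 would matter for many yeasts without oxygen. Here, 50 ml shaken in a foam-plugged 250 ml flask should have ample oxygen for sterol and unsaturated fatty acid synthesis, especially as these cells consume so little. This species can also form hyphae, which would confuse OD readings, but fresh, glucose-rich, shaken liquid without DNA-damaging stress should favour yeast growth.

None of these risks looks large enough to change the plan. I am fairly confident that she will see sustained growth to at least OD 0.5 within a day, albeit slower than in rich medium, and she can book extraction and mass spectrometry accordingly.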